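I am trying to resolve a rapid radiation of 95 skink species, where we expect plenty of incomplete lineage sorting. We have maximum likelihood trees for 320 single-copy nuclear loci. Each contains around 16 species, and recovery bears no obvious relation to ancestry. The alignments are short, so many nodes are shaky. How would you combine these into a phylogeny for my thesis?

The standard choice for shaky gene trees is hybrid weighted ASTRAL, but its lead over ASTRAL-III with 20–60% of species randomly absent can reverse around 80%. You are at 83%. Run Asteroid and unweighted ASTER beside ASTRAL-III on the untouched trees, and report disagreements. Expect Asteroid usually to do best of the three. Recount after any filtering, since ASTRAL-III can falter beyond 90%, and loci limited to particular clades would favor support-weighted ASTRID. These cutoffs rest on limited simulations, so check them by simulating your skink coverage.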